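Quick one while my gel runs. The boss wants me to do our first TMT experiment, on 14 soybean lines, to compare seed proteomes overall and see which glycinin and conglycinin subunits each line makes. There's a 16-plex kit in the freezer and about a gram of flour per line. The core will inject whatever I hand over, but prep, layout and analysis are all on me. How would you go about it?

I'd run one plex with the 14 lines in random order and two channels of an all-line pool to show technical variation. If you can get a line known to lack particular subunits, swap it for one pool channel to show their background. That gives you a screen. For statistics between lines, run three independent seed lots as three plexes, bridged by the pool.

Defat 50 mg of flour twice with hexane, dry it, and extract 10 mg in 0.5 mL of 5% SDS, 50 mM TEAB with heat and sonication. Spin and measure by BCA. Run some on a gel too, since missing major subunits are often visible. Reduce and alkylate 100 µg, then digest on S-Traps with trypsin at 1:20 overnight. Avoid Tris and ammonium buffers, which consume label.

Label 25 µg of peptide in 20 µL of 100 mM TEAB, pH 8.5, with 200 µg of TMTpro in 5 µL of anhydrous acetonitrile for an hour. Warm the vials before opening, as moisture spoils them. Have the core check a small test mix for about 98% labelling or better and balanced channels, freezing the rest meanwhile. Then quench with 0.3% hydroxylamine for 15 minutes, combine and desalt.

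Glycinin and conglycinin make up roughly 70% of seed protein, so make 8 to 12 high-pH reversed-phase fractions to see beneath them. Ask for SPS-MS3 if available, or otherwise MS2 with 0.7 m/z isolation and about 50,000 resolution.

Search the soybean proteome plus contaminants in FragPipe or Proteome Discoverer at 1% FDR, with TMTpro on lysines and peptide N-termini and your lot's impurity corrections. Normalise channels, then start with PCA and a heatmap of log ratios to the pool.

Use only unique peptides for subunits, because their sequences overlap heavily. Co-isolation and reporter leakage can give a true null signal for nearly all of them, so don't call presence from peptide counts or coverage. Compare intensities, ideally against a known null in the same plex. A sequence variant can make one peptide drop, so require several to agree. Keep unlabelled digest to confirm low or doubtful subunits by separate targeted runs. If subunit presence becomes the main question, label-free DIA is the better choice. With lines run separately, strong unique peptides along the subunit support presence, while scattered traces suggest absence, which you can check by gel or genotyping.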